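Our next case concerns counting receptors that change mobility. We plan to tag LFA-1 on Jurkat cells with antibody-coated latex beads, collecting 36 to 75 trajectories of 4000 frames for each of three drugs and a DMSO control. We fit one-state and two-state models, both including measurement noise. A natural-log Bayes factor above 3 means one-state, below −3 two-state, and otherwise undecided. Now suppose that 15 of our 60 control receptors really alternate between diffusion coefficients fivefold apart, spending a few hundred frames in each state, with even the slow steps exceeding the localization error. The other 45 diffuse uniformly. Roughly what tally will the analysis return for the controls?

A Bayes factor weighs improved fit against the cost of extra parameters, so the two-state model wins only when a trajectory contains enough structure to justify it. With a few hundred frames per visit, we can estimate the diffusion coefficient within each visit to roughly 10–20%, which is tiny beside a fivefold difference. Each trajectory also gives us ten or more visits. We might wonder whether localization error could hide the slow state or invent a second one, but even the slow steps exceed it, and both models account for it. The switching receptors should therefore score far below −3.

For the uniform receptors, a second state improves the fit very little and still pays the complexity penalty. Their scores will generally be positive, though more modest and more dependent on our priors, so some may fall short of 3.

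We therefore expect about 15 two-state calls and close to 45 one-state calls, with any shortfall mainly undecided. We recover the true switching fraction of about one quarter.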